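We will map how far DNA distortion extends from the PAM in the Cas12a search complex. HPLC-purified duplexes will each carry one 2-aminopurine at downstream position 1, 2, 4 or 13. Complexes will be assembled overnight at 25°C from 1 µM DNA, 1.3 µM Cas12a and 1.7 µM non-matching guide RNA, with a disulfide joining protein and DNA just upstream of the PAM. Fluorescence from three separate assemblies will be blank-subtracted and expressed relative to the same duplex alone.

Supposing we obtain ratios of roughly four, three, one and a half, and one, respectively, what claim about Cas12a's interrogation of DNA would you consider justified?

The use of 2-aminopurine as a distortion probe was established on short duplexes and on enzymes, such as methyltransferases, that occupy one defined site. It relies on strong quenching by stacking in the free duplex, substantial occupancy and a fixed binding register. A freely searching Cas12a would lack the last two properties, but the tether and PAM supply them. Protein exceeds DNA and guide exceeds protein, so most linked DNA should carry loaded enzyme. Incomplete linkage would shrink the ratios towards one.

A large protein tethered nearby might conceivably raise fluorescence by itself. However, quenching is governed mainly by contact with neighbouring bases, and added mass or slower tumbling chiefly changes anisotropy. Environmental effects could plausibly contribute some tens of percent, which matters for the 1.5 ratio, but are unlikely to give three- to fourfold increases with stacking intact. The linkage also lies across the PAM, about five or more base pairs from the probes, making direct disruption by the linker unlikely. Protein fluorescence and scatter would add similar signal at every position, so blank subtraction and the unchanged position 13 argue against those contributions too.

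Sequence context is the other consideration, since each probe starts with different neighbours and a different degree of quenching. Comparison with the same free duplex identifies a change at each site, although it does not make the ratios a linear scale of distortion. Context could account for four versus three, but is a poor explanation for the whole decline.

The justified claim is that PAM-bound, tethered Cas12a locally disrupts base stacking without a matching guide, strongly at positions 1 and 2, weakly at position 4 and undetectably at position 13. This supports interrogation beginning beside the PAM and is consistent with transient base flipping, although intensity alone cannot distinguish flipping from kinking or local melting. The boundary between positions 4 and 13 remains unmapped.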